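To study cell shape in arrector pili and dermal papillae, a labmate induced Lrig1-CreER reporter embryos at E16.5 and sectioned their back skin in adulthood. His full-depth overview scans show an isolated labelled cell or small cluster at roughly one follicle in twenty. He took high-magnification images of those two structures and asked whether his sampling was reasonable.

Most people would start with arrector pili and dermal papilla, and here that is right. The territory needs widening when Lrig1-CreER recombines efficiently, because label then also appears in many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. Label at only one follicle in twenty shows that his induction was sparse, which mainly marks the two structures he chose. He should carry on, checking an uninduced control as usual, outlining each labelled cell and summarising shape by structure and mouse.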